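This method is for testing bacterial isolates, especially pseudomonads, for UV-induced mutagenesis by counting rifampicin-resistant mutants. In exponential-phase liquid cultures of *Pseudomonas fluorescens* and *P. putida*, the customary dose of 100 J/m² understates the response and can hide it entirely. A strain that looks unresponsive at that dose can show a rise in mutant frequency of severalfold to tens of times at 5 J/m². UV-tolerant positive controls still respond at the high dose, so they give no warning.

The high dose may kill so many cells that too few induced mutants remain to be counted, or heavy damage may instead suppress mutagenesis in the survivors. Either way, retest negative or weak isolates at 5 J/m².

One way to run the assay is to grow cultures at 30°C in M9 with glucose and casamino acids to an OD580 of 0.6 to 0.8. Irradiate 11 ml in a 100-mm Petri dish at 254 nm, then regrow 1.6 ml aliquots overnight at 180 rpm. Plate 500 μl on LB agar with 100 μg/ml rifampicin, or 100 μl if colonies are too crowded, and count after 72 hours. Divide resistant counts by viable counts, both per milliliter, and express induction relative to the unirradiated frequency.

To see whether dose is hiding a response, split at least three independent cultures across 0, 5 and 100 J/m², measuring immediate survival as well as mutant frequency after regrowth. Include controls with and without the error-prone polymerase Pol V at every dose. If the controls work but the isolate responds at neither dose, widen the range, as 5 J/m² is not an established optimum.

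Do not infer Pol V status from this assay alone. A *P. fluorescens* strain with several Pol V operons (*rulAB*) can be UV-sensitive and test negative at 100 J/m², while *P. putida* without Pol V responds about fivefold at 5 J/m². Look for the genes directly, and use deletion and complementation before crediting a particular polymerase.

Under the conditions above, the low-dose gain holds for UV-sensitive strains of both species and for more tolerant *P. putida* carrying *rulAB*. For other species, growth phases or markers, add a low dose as a cheap precaution, but compare doses on a few strains before repeating a large screen.

The customary dose does detect induction in most UV-tolerant pseudomonads and some sensitive ones, and a clear positive there stands. By default, accept those positives, and treat any negative at 100 J/m² as inconclusive until you have retested it at 5 J/m².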